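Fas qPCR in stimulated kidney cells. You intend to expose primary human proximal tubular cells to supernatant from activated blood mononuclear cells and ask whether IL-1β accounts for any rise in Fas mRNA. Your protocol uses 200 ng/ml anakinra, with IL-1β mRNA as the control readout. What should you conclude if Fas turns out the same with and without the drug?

Draw no conclusion until you have shown that anakinra stops recombinant IL-1β from inducing Fas. In these cells, 200 ng/ml anakinra against 2.5 ng/ml IL-1β lowers the control transcript by about an order of magnitude, yet Fas induction survives essentially whole.

Fas is close to its ceiling at about 40 pg/ml IL-1β, whereas IL-1β mRNA continues to climb at higher doses. The most plausible reading is that unblocked receptors supply all the signal Fas needs, although newly made IL-1β acting inside the cell is another possibility.

Work through these steps.

1. Choose a recombinant IL-1β dose that fully induces Fas and covers your experimental exposure. Cells can encounter more cytokine than a supernatant assay suggests.

2. Prepare four conditions: vehicle, anakinra, IL-1β, and IL-1β plus anakinra. Match the timing of your main experiment.

3. Judge blockade by Fas. This is the step that matters most. If Fas returns almost to the vehicle level, retain the dose and go to step 5. If it remains elevated, you have detected the problem but have not identified its cause, however far the control transcript drops.

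4. Serially dilute IL-1β to locate the range over which Fas responds. Repeat the four conditions with higher, nontoxic anakinra concentrations, still meeting the requirements of step 1. Raising the dose is an unconfirmed remedy for Fas and cannot overcome induction that bypasses the receptor.

5. Test the supernatant at a dose that passed. An undiminished Fas response now weighs against a requirement for the receptor, without excluding IL-1β itself.

6. Regardless of the outcome, address IL-1β made by the tubular cells through knockdown and a rescue control. Verify its depth, because partial depletion could leave Fas fully induced.

If no tolerable dose passes, record the anakinra experiment as inconclusive and leave any claim of IL-1β independence out of your report.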